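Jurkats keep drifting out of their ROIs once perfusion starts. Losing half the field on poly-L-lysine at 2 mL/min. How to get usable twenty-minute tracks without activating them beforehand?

I'd cut the flow to about 0.5 mL/min and attach the cells in serum-free saline, since shear and protein blocking the coating are the likeliest problems.

1. Wash the cells twice in HEPES-buffered saline containing calcium, magnesium and glucose, without serum or BSA. Load any dye in suspension, then let them settle on the coverslip for 15 to 20 minutes.
2. Make the coating fresh. Cover clean glass with 0.1 mg/mL high molecular weight poly-L-lysine for 30 minutes, rinse three times with water and dry. Acid washing or plasma cleaning the glass first helps if attachment is patchy.
3. Ramp up the flow over a minute, and perfuse for another two or three before choosing a field away from the inlet. Gravity feed avoids pump pulses, and a 100 to 200 µL bath keeps exchange reasonably quick.

A short brightfield movie will tell you what needs fixing. Rhythmic rocking points to the pump or suction, cells rolling downstream mean poor adhesion, and everything shifting together means the chamber is moving.

If they still leave, try Cell-Tak at about 3.5 µg/cm², adsorbed in bicarbonate buffer. For simple additions, you can also skip perfusion and gently add an equal volume of 2x stimulus to a static bath. Avoid anti-CD3 as an adhesive, and bear in mind that fibronectin and ICAM-1 can costimulate.

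Poly-L-lysine itself can provoke calcium signals in T cells, so record three to five minutes of baseline and run one buffer-only coverslip for the full twenty. If many cells spike, reduce the coating to 0.01 mg/mL and image promptly after settling.

For the remaining drift, replace fixed ROIs with tracking in Fiji's TrackMate, using frames every two to five seconds and a linking distance of about one cell diameter. With Fura-2, segment on the summed 340 and 380 images so responding cells stay visible. That may rescue some of your existing recordings too.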